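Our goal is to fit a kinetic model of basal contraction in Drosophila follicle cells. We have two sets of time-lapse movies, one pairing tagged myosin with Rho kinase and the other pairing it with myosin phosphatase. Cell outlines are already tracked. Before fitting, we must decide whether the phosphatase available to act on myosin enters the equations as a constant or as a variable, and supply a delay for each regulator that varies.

We will base this decision on phosphatase measured where myosin accumulates. During a pulse, it shifts toward that patch while its overall basal level barely changes. Averaging across most of a cell cancels gains against losses and would wrongly justify a constant. Rho kinase shows net recruitment, so its pulses survive such averaging.

After registering cells on their centroids, we will place a small square on the brightest medial patch in the time-averaged myosin image, inside its half-maximum contour and clear of junctions. The square will stay fixed relative to the cell. Both channels will be extracted from the square and the full outline, corrected for bleaching, and divided by their means.

Each delay will be the τ maximizing corr[myosin(t), regulator(t + τ)], with positive values meaning that the regulator follows. Because no optimal square size is established, we will adopt the smallest that gives stable delays in a few cells.

Local oscillation with a flat total will be modeled as exchange between patch and surroundings. Oscillation at both scales will call for a recruitment term.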